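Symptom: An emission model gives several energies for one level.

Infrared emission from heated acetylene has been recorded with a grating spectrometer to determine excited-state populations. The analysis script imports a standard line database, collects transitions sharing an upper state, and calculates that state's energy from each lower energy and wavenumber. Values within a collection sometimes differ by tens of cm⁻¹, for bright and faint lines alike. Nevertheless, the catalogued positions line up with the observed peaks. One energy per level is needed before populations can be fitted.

Identify each record in the database's parent list using only its lower-state assignment, wavenumber and intensity. These can all be right while the P/Q/R letter, and therefore upper J, is wrong on a large share of lines. The peaks then fall in the right places, but the script pools different levels. With a rotational constant B near 1.2 cm⁻¹, the spacing 2BJ is about 24 cm⁻¹ at J = 10. Clipping outliers or taking medians is unreliable because wrong members may outnumber right ones.

To make the match, trace the parent through the per-line reference codes, note which positions are empirical, and withhold partly assigned records. Put intensities on a common temperature and abundance basis. Require identical lower assignments, positions within 0.005 cm⁻¹ and intensities within a factor of two. Exclude branch, upper J and upper parity from the keys. Repeat with other tolerances to ensure that each line keeps a single partner.

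To confirm the diagnosis, count the lines whose upper labels agree, those whose labels differ and those without partners. Read several original records, because a parsing mistake can produce the same symptom. Evidence for this database fault is limited and may not extend to acetylene. If conflicts are negligible, keep the labels and look elsewhere.

To repair a conflict, compare E″ + ν with trusted energies for the allowed levels at J′ = J″ − 1, J″ and J″ + 1, and adopt the one that fits. Use this test alone if no parent is available. Update the branch and the e/f parity, which flips when Q is exchanged with P or R, and archive the old values.

Finally, regroup with no wavenumber window. Plot absolute residuals on a logarithmic axis against wavenumber, before and after, with separate symbols for strong and weak lines. Offsets caused by labels should vanish in both. Purely calculated positions may still deviate and should stay out of empirical averages. List changed labels, position differences and unmatched records separately before fitting populations.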